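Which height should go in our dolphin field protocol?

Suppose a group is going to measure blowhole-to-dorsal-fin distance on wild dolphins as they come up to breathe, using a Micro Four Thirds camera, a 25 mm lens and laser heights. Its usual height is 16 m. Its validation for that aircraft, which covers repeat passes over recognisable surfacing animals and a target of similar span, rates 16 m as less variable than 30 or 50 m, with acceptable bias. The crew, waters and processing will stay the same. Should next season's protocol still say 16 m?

Go by the validation on surfacing animals, since it matches the aircraft, the behaviour and the span to be measured. It supplies both things needed to choose a height: scatter from repeated passes over known individuals, and bias from an object of known size. Here 16 m wins on the first and passes on the second.

Low flight does cost precision when this sort of equipment is used for total lengths of dolphins lying straight and still, and that work belongs at 40–50 m. For the blowhole-to-fin distance of a surfacing animal, climbing helps some rigs and hurts others, and it can reduce the number of usable frames. This group already knows which way its own rig goes.

Carry on with the normal routine. Keep the lens calibration current, select frames with both landmarks clear, correct the laser range for tilt if the unit is fixed to the frame, and convert pixels to distance just as in the validation. Write 16 m into next season's protocol.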